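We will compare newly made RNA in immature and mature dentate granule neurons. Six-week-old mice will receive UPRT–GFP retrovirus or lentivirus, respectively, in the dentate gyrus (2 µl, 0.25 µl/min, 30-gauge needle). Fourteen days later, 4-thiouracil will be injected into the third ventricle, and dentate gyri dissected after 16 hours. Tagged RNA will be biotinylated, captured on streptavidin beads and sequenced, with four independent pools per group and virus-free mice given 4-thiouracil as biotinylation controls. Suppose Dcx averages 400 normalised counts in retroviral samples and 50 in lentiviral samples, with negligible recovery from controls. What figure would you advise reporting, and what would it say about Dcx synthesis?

Let's start with what the beads respond to: RNA that incorporated thiouracil during the 16 hours and survived until dissection. Could we get that signal without UPRT-dependent labelling? Endogenous enzymes can incorporate a little thiouracil, and unlabelled RNA can stick to beads, but our virus-free mice test both routes and yield almost nothing. If Dcx were equally represented in new RNA from both populations, we would expect similar normalised counts, since an overall difference in labelling efficiency largely divides out.

Next we ask whether injection injury could create the difference. Both groups get the same needle, volume and two-week recovery, so much of any effect is shared. The vectors could provoke somewhat different inflammation, and retrovirus can label some dividing glia near the track. But glia make little Dcx, so their RNA would dilute the retroviral signal. To explain our result, inflammation would have to shift Dcx about eightfold between the groups, which is implausible beside the simple explanation that two-week-old neurons express it strongly and mature neurons largely shut it off.

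We should also consider who contributes to the lentiviral sample. Lentivirus transduces mostly mature granule cells here, but also some immature cells and glia. The immature cells could supply part of those 50 counts, making our contrast smaller than one between pure populations. That affects the precise size without threatening the direction.

So we report 400 divided by 50, an eightfold enrichment of Dcx in newly labelled RNA from the retroviral population, or a log2 fold change of 3, with its interval from the four pools. It supports substantially greater Dcx synthesis in immature neurons, relative to their other transcripts. Because the counts are normalised and 16 hours allows some decay, we should describe it as relative abundance in new RNA, which need not equal the ratio of transcription rates per cell.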